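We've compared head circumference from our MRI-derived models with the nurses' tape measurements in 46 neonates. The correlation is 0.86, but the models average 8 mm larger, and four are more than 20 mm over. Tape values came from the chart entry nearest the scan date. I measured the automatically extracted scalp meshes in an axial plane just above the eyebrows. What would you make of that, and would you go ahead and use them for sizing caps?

I wouldn't size individual caps from them yet, although this looks fixable. An 8 mm bias matters when sizes are often only 20 mm apart, and a correlation of 0.86 says little about agreement. The four outliers are unlikely to explain it all: at 25 mm each, the rest would still average about 6 mm over.

I would check these, starting with those four babies:

- The meshes may sit outside the skin. Just 1.3 mm all round adds 8 mm of circumference, and automatic extraction can also take in padding or ear protection. Overlay each contour on its MRI, and correct the mask or re-extract by thresholding where it strays.
- The tape values may be stale. Heads grow roughly 5 mm a week around term and up to 10 mm in preterm babies, and birth values get copied forward. Plot the difference against the signed interval in days, and look separately at pairs within two days.
- The paths differ. A tape bridges hollows, while a mesh contour follows every wrinkle, and an axial slice may catch the ears. Tilt the plane to pass above the brows and ears and through the occipital prominence, then measure the convex hull perimeter. Simply missing the occiput would usually make your values too small.

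Then make a Bland-Altman plot. As a working target, I would want a bias within about 3 mm and limits of agreement within about 10 mm either way. Also count how many babies would change cap size.

If a gap remains, measure the next ten babies on scan day, taking three tape readings each. A small, steady offset from tape tension can reasonably be subtracted, but taking 8 mm off everything now would hide the individual errors.

Meanwhile, choose caps from a fresh tape measurement, which is what manufacturers' size charts assume, and keep the next size up to hand.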